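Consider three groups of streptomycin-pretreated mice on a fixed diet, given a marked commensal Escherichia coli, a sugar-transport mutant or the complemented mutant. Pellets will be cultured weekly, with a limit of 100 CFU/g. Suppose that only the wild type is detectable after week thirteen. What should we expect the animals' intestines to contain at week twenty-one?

The prediction would rest on an indirect signal, one that requires a further event after the state of interest is reached. If that event can fail independently, silence says little. Thus a fluorescent recombination reporter placed within a fly gene may remain dark despite having its activator and recombinase, possibly because the cell shuts down the whole locus.

Here the state is carriage and the further event is passage into a sampled pellet. Predicting that only the wild type remains risks underestimating both other strains.

In fact, all three may be present. Eight weeks of negative feces are compatible with intestinal loads of 1,000 to 10,000 CFU/g. The complement may resemble the wild type, and the mutant may survive in only some regions. The evidence is limited and the cause unknown, so neither the loads nor their locations can be forecast for these strains.

Find out by retaining every animal until week twenty-one. After a final fecal sample, plate weighed contents of the proximal small intestine, ileum, cecum and colon individually, and compare strains within each. Where feces are negative but a segment is positive, confirm the colonies' identity and record carriage without detectable shedding.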